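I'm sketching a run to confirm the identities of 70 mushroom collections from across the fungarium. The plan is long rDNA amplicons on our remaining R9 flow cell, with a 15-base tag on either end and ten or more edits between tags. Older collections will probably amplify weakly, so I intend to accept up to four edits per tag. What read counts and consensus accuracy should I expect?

I might get about three times the reads I'd have at two edits, but I can't count that as better accuracy. With this chemistry and tag spacing, four edits mixes taxa in broad pools. For plants, it takes mean consensus error from roughly 0.2% to 2%, probably through foreign reads getting into the consensus. Whether my mushrooms would pay the same price is something I need to measure.

So my starting point changes to both tags, two edits each. I'll also sort the run at three and four, tally the share of reads landing in unused pairs or wrong taxa, and compare equal-depth consensuses with Sanger references for a few collections. I'll stay below any setting where either measure jumps.

That leaves the weak material. I need 30 filtered reads at the very least and should plan on 100 or more. Repeatedly subsampling my best-covered reference collections will show where accuracy flattens. I'll give the older collections more of the pool and save their leftover product for further sequencing.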